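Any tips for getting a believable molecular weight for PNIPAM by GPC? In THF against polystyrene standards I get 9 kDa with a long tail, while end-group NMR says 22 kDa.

I'd switch to DMF with about 0.05 M LiBr at 50 °C, on compatible polar columns with PMMA standards. PNIPAM often adsorbs to columns in THF, eluting late and giving just this low, tailing result. Dissolve at 2 to 3 mg/mL overnight and filter through 0.2 µm PTFE.

- PMMA calibration is still relative, so for an absolute value use light scattering detection with dn/dc measured in your eluent.
- If you're tied to THF, try adding 0.25% tetrabutylammonium bromide and recalibrating. Earlier elution with less tailing supports adsorption.
- Check the NMR with a relaxation delay of at least five times T1, remembering that missing end groups inflate the result.

Meanwhile, 22 kDa is the more believable Mn, especially if it matches your prediction from conversion.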